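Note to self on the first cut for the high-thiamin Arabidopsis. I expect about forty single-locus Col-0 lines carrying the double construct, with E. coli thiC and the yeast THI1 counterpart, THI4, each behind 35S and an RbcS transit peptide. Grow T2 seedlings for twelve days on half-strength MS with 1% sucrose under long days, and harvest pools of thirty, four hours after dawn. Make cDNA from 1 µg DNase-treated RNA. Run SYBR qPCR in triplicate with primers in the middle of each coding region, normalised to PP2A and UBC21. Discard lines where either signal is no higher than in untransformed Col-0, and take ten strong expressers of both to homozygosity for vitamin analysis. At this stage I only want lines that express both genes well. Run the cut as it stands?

Untransformed Col-0 has no template for either primer pair, so almost any signal will clear that bar. But the real selection is taking the top ten, and a lenient floor does that no harm. Native THIC and THI1 should be too divergent in nucleotide sequence to amplify, and Col-0 would show it if they did. The thiamin riboswitch doesn't worry me either, since it lies outside the coding regions I'm expressing.

Could segregation scramble the ranking? Every single-locus T2 family averages one copy of the locus per seedling, and in pools of thirty that dosage has a standard deviation of about 13%. That is small beside the usual spread among 35S lines. Residual DNA would amplify just like cDNA from these intronless genes, but after DNase it is unlikely to pass for strong expression. A fixed harvest time and two reference genes cover the ordinary sampling problems.

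If I ended up with ten homozygous lines, excellent qPCR values and no extra thiamin, what would I have taken on trust? I would have assumed that a short central amplicon represents an intact message. Microbial coding sequences can contain cryptic plant splice or polyadenylation sites, and a damaged transcript could still score well. I have no evidence that either gene does this. However, such a fault would be shared across lines, so ranking wouldn't expose it, whereas a few PCRs would. Intact RNA still wouldn't prove chloroplast import or enzyme activity, but those questions go beyond this cut.

I'm fairly confident the screen will find the strong expressers, so I'll run it as it stands. Before advancing the ten, I'll amplify each complete coding region, including the transit peptide, from oligo(dT) cDNA of two or three top lines, and confirm that the main product matches the plasmid's in size and is absent without reverse transcriptase.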